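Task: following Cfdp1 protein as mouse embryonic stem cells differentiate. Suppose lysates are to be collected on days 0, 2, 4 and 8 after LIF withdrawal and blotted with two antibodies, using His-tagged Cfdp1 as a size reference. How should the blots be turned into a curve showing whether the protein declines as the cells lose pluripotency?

Identify the band first, or your curve may follow another protein. Both antibodies can show a signal around 50 kDa, near the standard, that is probably off-target. Cfdp1 appears to run around 45 kDa, although only unquantified blots from one knockdown line support this.

Blot equal loads of control and knockdown stem cells, with depletion confirmed at the RNA level. Probe with antibodies against unrelated regions and inspect faint bands too. Plot the band that weakens with every antibody while total protein staining stays even. If none does, hold off on the curve.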